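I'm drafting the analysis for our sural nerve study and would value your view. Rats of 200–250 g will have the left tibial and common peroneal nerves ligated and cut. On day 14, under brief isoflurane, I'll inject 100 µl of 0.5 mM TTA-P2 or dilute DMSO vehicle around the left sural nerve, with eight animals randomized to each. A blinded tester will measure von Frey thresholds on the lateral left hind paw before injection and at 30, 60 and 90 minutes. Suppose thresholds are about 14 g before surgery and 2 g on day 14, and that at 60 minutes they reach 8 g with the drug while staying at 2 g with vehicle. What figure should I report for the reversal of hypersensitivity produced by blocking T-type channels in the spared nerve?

I first wonder whether the drug could be acting elsewhere after absorption. The injection contains 50 nmol, about 22 µg, or roughly 0.1 mg/kg. Systemic analgesia with TTA-P2 generally takes several milligrams per kilogram, so even complete absorption would leave the dose tens of times too low to plausibly explain a fourfold rise in threshold.

Next I consider selectivity, because 0.5 mM is thousands of times the concentration that half-blocks T-type currents, and sodium channel block could also raise thresholds. But the syringe concentration is not what the axons see. Dilution, clearance, tissue binding and the perineurium all intervene, which is why local anaesthetics are injected at around a hundred times their blocking concentrations. A similar loss here would leave roughly a few micromolar, enough for T-type block but probably too little for substantial conduction block. I cannot exclude a contribution, but I would not expect it to dominate.

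Residual isoflurane should be negligible by 60 minutes, and the unchanged vehicle thresholds show that anaesthesia, solvent and injection do not explain the recovery.

I would report 50% reversal at 60 minutes, calculated as (8 − 2)/(14 − 2), against 0% with vehicle. Calculate it for each rat and give the difference between groups with its confidence interval. State that it uses the gram scale, since log thresholds would give about 71%. I would describe it as reversal by perineural TTA-P2 at this dose, consistent with T-type channel block in the spared sural nerve.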